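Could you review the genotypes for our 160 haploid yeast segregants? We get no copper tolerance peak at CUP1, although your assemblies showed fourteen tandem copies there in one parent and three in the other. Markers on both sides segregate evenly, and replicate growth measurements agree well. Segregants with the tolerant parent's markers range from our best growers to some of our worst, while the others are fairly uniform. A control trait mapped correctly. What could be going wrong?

The likeliest explanation is that CUP1 copy number no longer follows the flanking markers. Long tandem arrays can contract through unequal recombination, so the markers track ancestry but miss dosage. That fits the spread in just one class, although I haven't inspected your calls.

Using existing reads, divide CUP1 depth by single copy depth for each segregant. Keep multimapping reads, and remember that the S288C reference has two copies. Plot growth against that estimate and test the slope, both overall and within the tolerant parent's marker class to separate dosage from linked variants. Then confirm a few extremes by qPCR or Southern blot, ideally from the cultures you phenotyped. Test the actual parent stock and diploid too, since many segregants may have inherited an early contraction.

If poor growers retain long arrays, scan within that marker class for a modifier, and check chromosome depth for aneuploidy. Test copy number within each genotype at any modifier you find. Retest at several copper concentrations if neither explains it.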